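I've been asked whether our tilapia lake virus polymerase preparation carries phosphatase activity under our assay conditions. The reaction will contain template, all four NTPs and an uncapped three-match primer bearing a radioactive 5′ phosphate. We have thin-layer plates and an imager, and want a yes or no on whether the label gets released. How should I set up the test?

This mixture puts two reactants in contention for one site, where the worse fit can be excluded and its product lost. That matters when a primer pairs beyond a rigidly held +1 template base. Ours does: with this enzyme it extends weakly in a partial mix and fails once CTP is present, probably because CTP takes the site. For measuring synthesis, the template's position would call for two matches.

But I'm measuring release of phosphate from the other end. Extension at the 3′ end doesn't remove that label, and an unextended primer still offers it to a phosphatase. Even complete failure to prime can't change the answer.

I'll keep the primer and mix as they are, incubate with and without the preparation, and separate free phosphate from RNA by thin-layer chromatography. Free label above the buffer control will mean yes.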